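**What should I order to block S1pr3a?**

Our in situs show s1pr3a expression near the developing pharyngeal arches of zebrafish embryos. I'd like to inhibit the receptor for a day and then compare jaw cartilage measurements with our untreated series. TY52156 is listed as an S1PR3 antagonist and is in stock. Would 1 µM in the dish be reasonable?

**Best answer:** Test which zebrafish receptors it blocks before committing, because mammalian labels can mislead. At 100 µM, TY52156 appears selective for fish S1pr1. VPC23019 (50 µM) seemingly blocks S1pr1, S1pr2, S1pr3a and S1pr5a, while JTE013 (50 µM) doesn't rescue S1pr2 overexpression. The evidence is slim, and your dose is far lower.

Overexpress those four receptors individually by injecting mRNA at the one-cell stage. Give antagonist or vehicle from 5.5 to 24 hours post fertilization, then compare the proportions affected. Accept only a drug and dose that rescue S1pr3a alone.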